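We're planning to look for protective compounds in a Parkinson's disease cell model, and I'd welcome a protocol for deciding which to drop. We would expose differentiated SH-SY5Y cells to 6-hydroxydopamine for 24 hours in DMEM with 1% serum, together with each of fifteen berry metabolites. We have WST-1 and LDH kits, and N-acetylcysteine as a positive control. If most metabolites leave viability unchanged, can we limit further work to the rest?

Test the negatives in a second medium, at equal injury, before dropping any. With hydrogen peroxide in differentiated SH-SY5Y, carnosic acid protects in Neurobasal/B27 but is missed in DMEM with 1% serum, where viability drops about half as much. N-acetylcysteine protects in both and so doesn't reveal the problem. The evidence doesn't extend to 6-hydroxydopamine, but a similar effect would cost you real hits.

1. Differentiate the cells for six days in 10 µM retinoic acid.
2. One day before exposure, transfer half to serum-free Neurobasal-A with 0.4% antioxidant-free B27 and half to high-glucose DMEM with 1% fetal bovine serum. Use antibiotics in both.
3. Run a short series of freshly dissolved 6-hydroxydopamine around your intended dose in each medium. Make it wide enough that the injury ranges overlap, without assuming which medium will be harsher.
4. Treat simultaneously, for 24 hours, with vehicle, metabolite, 1 mM N-acetylcysteine or 5 µM carnosic acid. Regard carnosic acid as an exploratory comparator with this oxidant.
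5. Put vehicle-only, metabolite-only and cell-free wells in both media. Toxicity can show in just one medium, and cell-free wells reveal direct reactions with the assay reagents.
6. Measure viability with WST-1 and membrane damage with the LDH kit.
7. For each medium and readout, calculate percent protection as 100 × (metabolite with oxidant − oxidant alone)/(vehicle without oxidant − oxidant alone).
8. Pair the doses at which the oxidant alone does similar damage, and compare protection with confidence intervals from independent cultures.

Until then, describe a negative as showing no detectable protection in DMEM at the injury tested. If Neurobasal reveals more rescue at matched damage, use it for retesting negatives. If stronger injury reveals the same rescue in DMEM, increase your dose there. Advance every metabolite that protects in at least one medium.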